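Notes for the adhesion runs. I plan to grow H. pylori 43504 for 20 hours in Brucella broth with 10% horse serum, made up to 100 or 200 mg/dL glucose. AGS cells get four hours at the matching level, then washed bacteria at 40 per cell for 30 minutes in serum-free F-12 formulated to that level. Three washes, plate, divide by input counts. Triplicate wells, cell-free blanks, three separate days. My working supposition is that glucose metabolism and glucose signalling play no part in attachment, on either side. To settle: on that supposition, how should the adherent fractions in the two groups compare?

The adherent fractions should be the same, giving a ratio near 1 within day-to-day scatter. If neither partner's metabolism or signalling of glucose affects attachment, the sugar needs a physical route to act, and the obvious one is osmolality. However, the extra 100 mg/dL is only 5.6 mM, adding about 6 mOsm/kg to media of roughly 300. That 2% shift is comparable to variation between batches of medium and too small to alter growth or binding appreciably. Dividing by input counts allows for unequal inocula, and the blanks account for sticking to plastic. A reproducible difference across the three days would therefore count against my supposition.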